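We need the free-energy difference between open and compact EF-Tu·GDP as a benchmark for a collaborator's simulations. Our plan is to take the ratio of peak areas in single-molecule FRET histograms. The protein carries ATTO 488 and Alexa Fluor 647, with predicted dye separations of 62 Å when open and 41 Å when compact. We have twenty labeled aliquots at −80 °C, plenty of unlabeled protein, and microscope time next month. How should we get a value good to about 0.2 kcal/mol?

Base the benchmark on newly labeled, never-frozen protein, and keep those twenty aliquots as backups. Thawing labeled EF-Tu can unpredictably produce a population at E = 0.9–1, even after flash-freezing in 25% glycerol.

With R₀ = 53 Å, E = 1/[1 + (R/R₀)⁶] puts your states near 0.28 and 0.82, so the artifact can merge with the compact peak. An artifactual fraction f turns a true compact fraction p into f + (1 − f)p. As an illustration, f = 0.10 makes 10% look like 19%. That shifts the free energy by about 0.4 kcal/mol, twice your tolerance.

1. Label a small batch just before each session, preferably from a recent purification. Hold it on ice in the dark and measure promptly.
2. Before every measurement, incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C. Reading immediately after adding GDP overstates the compact fraction, possibly because of contaminating GTP.
3. Dilute to 50–100 pM in buffer with 1 mM nucleotide and 0.1 mg/mL BSA.
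4. Record replicate never-frozen references with GDP and with a nonhydrolyzable GTP analog, selecting doubly labeled molecules.
5. Run GDP first in each session and for every backup you thaw, since one sound tube says little about the next. If the fraction above 0.9 exceeds the reference by more than fresh replicates vary, label new protein. Deleting those bursts would also discard real compact molecules.
6. Confirm that the analog still moves the population toward compact.
7. Fit the accepted histograms and calculate ΔG(compact − open) = −RT ln[p/(1 − p)], using the measurement temperature. Report the spread across at least three measurements from two purifications.

The artifact is a practical observation whose cause, frequency and size are not established, so there is no standard correction to subtract. Nobody has established that added nucleotide protects the protein, or how long it lasts on ice. Your GDP controls should decide when to relabel.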